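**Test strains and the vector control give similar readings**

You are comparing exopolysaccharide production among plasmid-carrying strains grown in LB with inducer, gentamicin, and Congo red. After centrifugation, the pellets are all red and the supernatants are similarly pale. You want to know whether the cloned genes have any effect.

**Possible cause.** Gentamicin can bring Congo red out of solution, which looks like binding and may conceal strain differences.

**Check.** Evidence is limited to qualitative observation in liquid LB, so incubate and centrifuge your own cell-free dye medium with and without gentamicin. Red sediment or reduced absorbance signals interference.

**Fix.** Use gentamicin for the overnights only. Pellet the cells, resuspend them in plain LB, and rerun all cultures and controls without it, confirming plasmid retention by plating. Blanking against gentamicin medium is insufficient, since the dye stays depleted and cells may affect precipitation.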